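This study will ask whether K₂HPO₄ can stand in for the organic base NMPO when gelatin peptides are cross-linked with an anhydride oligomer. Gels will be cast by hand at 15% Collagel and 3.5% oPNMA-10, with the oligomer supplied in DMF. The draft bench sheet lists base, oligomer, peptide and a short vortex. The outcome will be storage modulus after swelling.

The comparison of bases will use phosphate gels made from a clear premix. The drafted sequence lowers stiffness with K₂HPO₄ but not with NMPO, so the analysis would blame the base for a loss that mixing can prevent. Peptide and phosphate will therefore be mixed thoroughly for at least 30 s, until the white precipitate disappears, and oligomer will go in last. Addition order, mixing time and clarity will be recorded beside every modulus. Any phosphate gel that receives oligomer before clearing will be recast before the groups are compared.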